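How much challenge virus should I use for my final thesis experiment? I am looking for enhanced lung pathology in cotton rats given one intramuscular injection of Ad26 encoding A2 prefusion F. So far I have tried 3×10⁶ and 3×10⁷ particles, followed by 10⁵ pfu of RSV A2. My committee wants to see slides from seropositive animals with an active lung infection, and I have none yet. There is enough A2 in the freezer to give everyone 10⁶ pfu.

Stay at 10⁵ pfu, switch to RSV B Wash 18537, and cut the vaccine to between 2×10⁵ and 6×10⁵ particles, mostly the former. Almost any rat that seroconverts will keep A2 out of its lungs even at 10⁶ pfu, so the extra virus is likely to buy only more background alveolitis. Switching strains at your present doses would also fail, because they cross-protect. Breakthrough requires borderline immunity and the mismatch together. Your lot may differ, so first check which dose makes about three quarters of the rats seroconvert.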